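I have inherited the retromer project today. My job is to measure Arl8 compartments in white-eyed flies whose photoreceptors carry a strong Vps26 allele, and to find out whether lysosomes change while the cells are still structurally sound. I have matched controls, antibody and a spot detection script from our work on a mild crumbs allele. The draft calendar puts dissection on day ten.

I cannot fix that date until I have chosen the lighting. The mild crumbs mutant reveals its Arl8 defect under 12-hour days at 2,100–2,500 lux, and dark nights keep it intact for ten days. That tolerance does not transfer. Strong Vps26 mutants can suffer damage in roughly four days under somewhat dimmer cycles, so copying the schedule could leave me measuring dying cells.

Simply turning the lamps far down has its own cost. Room light can expose some endolysosomal defects, but normal Arl8 rows appear reliably only with bright days, and I could miss a change that needs light.

I will therefore pilot several intensities, measured at the vials, with dark nights and food containing carotenoids. I will sample daily from day one, about six hours after lights-on. For each condition, I will check mutant rhabdomeres with phalloidin and look for Arl8 rows in controls. Wherever rhabdomeres deteriorate, I will shorten or dim the exposure. Only then will I compare spot size and intensity, without assuming that Vps26 will resemble crumbs.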